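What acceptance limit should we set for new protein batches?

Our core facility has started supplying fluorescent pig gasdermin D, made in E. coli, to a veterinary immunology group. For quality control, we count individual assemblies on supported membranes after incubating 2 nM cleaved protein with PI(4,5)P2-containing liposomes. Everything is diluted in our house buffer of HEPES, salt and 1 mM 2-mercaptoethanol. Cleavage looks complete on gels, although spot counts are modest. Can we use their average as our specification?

Best answer: That average could build a buffer artifact into your specification. Common reductants at 1 mM, including yours, can leave far fewer membrane-bound assemblies of nanomolar mouse gasdermin D. Good batches might therefore look weak. Reports conflict even for mouse, so test the pig protein directly.

Exchange one batch and its caspase into neutral HEPES saline. Dilution alone leaves a reductant concentration equal to the stock value divided by the dilution factor, and no harmless level has been established. Split the cleaved material, restore 1 mM 2-mercaptoethanol to half, and run an uncleaved sample too. Give each an hour with liposomes at 2 nM before forming membranes.

If spots per area rise without reductant, base your limit on that condition. Avoid compensating with extra protein, which changes oligomer size. Assess size afterward against a monomer standard, allowing for dark tags, and confirm function by leakage.

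Also characterize the cysteines, since E. coli products can carry acyl groups. Apply N-ethylmaleimide, then hydroxylamine, then thiol capture and immunoblotting. Use controls lacking hydroxylamine or the cysteine matching mouse Cys192.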